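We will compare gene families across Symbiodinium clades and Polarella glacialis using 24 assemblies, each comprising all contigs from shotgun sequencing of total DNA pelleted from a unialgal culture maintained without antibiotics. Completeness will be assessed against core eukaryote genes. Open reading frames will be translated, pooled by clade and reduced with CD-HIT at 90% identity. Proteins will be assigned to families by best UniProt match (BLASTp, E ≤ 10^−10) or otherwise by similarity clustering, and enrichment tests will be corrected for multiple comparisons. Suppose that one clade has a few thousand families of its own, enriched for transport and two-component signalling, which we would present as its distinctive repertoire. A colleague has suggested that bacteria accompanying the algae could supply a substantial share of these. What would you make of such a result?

Think about what a bacterium in one of those flasks experiences. Unialgal means one alga, so without antibiotics it lives freely on algal exudates, often attached to cell walls or mucilage. At harvest it goes into the pellet, lyses with the algae, and has its DNA sequenced. Its compact genome assembles readily, while the huge, repetitive dinoflagellate genome fragments. Its uninterrupted genes also yield excellent open reading frames, whereas intron-rich algal genes often do not.

Nothing downstream removes it. Core eukaryote genes measure completeness without establishing purity, CD-HIT only removes redundancy, and UniProt readily assigns bacterial proteins to families. Multiple-testing correction cannot help, because the enrichment really is present in the assemblies.

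The amount needed is small. One bacterial genome carries roughly 3,000–5,000 genes in a few megabases, under 1% of an algal genome's length. A few species peculiar to one culture could supply your entire signal, and pooling would credit it to the whole clade. Transporters and two-component systems are just what those bacteria would contribute. Dinoflagellates do have horizontally acquired genes and some histidine kinases, but thousands of families acquired by one clade is a much less likely explanation.

I would read this result as mostly bacterial until shown otherwise, and would not present it as the clade's repertoire. Classify the contigs in all 24 assemblies using taxonomy, coverage, GC content and gene density, and look for bacterial rRNA and single-copy markers. Remove bacterial contigs, then repeat the clustering and enrichment. Keep candidates supported by introns, linkage to clear algal genes or transcripts bearing the dinoflagellate spliced leader, ideally across independent cultures. I expect the unique set to shrink sharply and much of that enrichment to disappear.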